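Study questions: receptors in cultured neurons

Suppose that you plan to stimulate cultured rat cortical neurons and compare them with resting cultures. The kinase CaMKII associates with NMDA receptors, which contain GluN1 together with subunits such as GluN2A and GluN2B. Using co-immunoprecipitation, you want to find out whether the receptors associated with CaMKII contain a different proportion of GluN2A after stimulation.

Co-immunoprecipitation data arise when an antibody collects one protein with its attached partners, so each band sums over everything that bait recovers.

Question 1. Why might a GluN1 pulldown be insufficient?

It collects receptors whether or not they carry CaMKII. Such baits can miss a real difference. In Jurkat cells, deleting CBAP increases TSC1 in Akt pulldowns without changing TSC subunit pulldowns, possibly because unaffected complexes dominate the latter.

Question 2. What should you do first?

Precipitate with an antibody against total CaMKII, in a buffer that solubilizes receptors while preserving the interaction. The benefit seen with Akt is unproven for CaMKII, so check recovery against IgG and run GluN1 alongside if material allows. Blot for CaMKII, GluN1 and GluN2A.

Question 3. Suppose that GluN2A/GluN1 falls in the CaMKII eluate, GluN1/CaMKII holds steady, and the GluN1 pulldown is unchanged. What do you report?

Reduced binding alone would lower both subunits together. This pattern differs, although it does not show that CaMKII removes a subunit. Report that the receptor pool recovered with CaMKII has changed composition.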